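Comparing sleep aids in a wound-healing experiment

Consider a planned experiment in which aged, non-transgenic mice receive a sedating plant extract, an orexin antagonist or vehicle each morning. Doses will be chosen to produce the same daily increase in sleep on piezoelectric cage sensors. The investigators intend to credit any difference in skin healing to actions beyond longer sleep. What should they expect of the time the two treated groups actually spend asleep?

The important detail is that one treatment is a sedative, while the sensor infers sleep from movement and breathing. Equal readings imply equal sleep only if the sensor errs equally under both treatments.

In amyloid-model mice, piezo scoring can overstate sleep more under high-dose doxepin than under lemborexant, especially in the dark phase. Quiet wakefulness counted as sleep is one possible reason, although treatment order or recording conditions may contribute. Whether a plant extract produces the same bias in aged mice has to be measured. The investigators should therefore be prepared for unequal sleep without assuming its size or direction.

The check proceeds as follows.

1. Implant EEG/EMG electrodes in a subset of the aged mice and allow 5 days of recovery.
2. Give vehicle, extract and antagonist for 3 days each, at the intended doses and time of day. Balance the order, and separate treatments by a washout long enough to clear them, with 3 days as a starting point.
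3. Record piezo and EEG/EMG simultaneously, so that both describe the same hours.
4. Score wake, NREM and REM in 10-second epochs. Summarize by hour and by light and dark phase, since daily totals hide when the methods disagree.
5. For each mouse, treatment and phase, calculate bias as piezo sleep minus EEG sleep.
6. Estimate the difference in EEG sleep between extract and antagonist, with its confidence interval.

The last step decides the matter. The match stands only if the interval excludes differences that are substantial relative to the sleep gain. A wide interval that happens to include zero calls for more animals or a statement that the match is unconfirmed. If the treatments differ substantially, the first thing to try is adjusting doses by EEG and recording again.

Without a confirmed match, the investigators should report "piezo-estimated sleep" and retain duration as a possible cause of any difference in healing.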